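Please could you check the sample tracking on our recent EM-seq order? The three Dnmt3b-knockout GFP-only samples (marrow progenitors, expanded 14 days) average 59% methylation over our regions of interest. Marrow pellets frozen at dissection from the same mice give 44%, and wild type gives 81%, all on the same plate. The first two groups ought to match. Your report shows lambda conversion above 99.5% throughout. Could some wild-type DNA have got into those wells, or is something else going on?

Culture is the likelier explanation, though I can't check the tracking records from here. Dnmt3b-knockout progenitors tend to partly remethylate during two weeks of expansion, even with GFP alone, probably because cytokine culture keeps their DNMT3A high. Expansion also changes the cell mixture, so those groups needn't match. The lambda result argues against poor conversion.

Moving from 44% to 59% would take about 40% wild-type DNA, which your existing reads would reveal. Compare coverage over the deleted Dnmt3b exons in each culture and its matching pellet. Check individual methylation values too, since one swapped wild-type sample would give an average near 56%.

If those exons are absent, use the GFP cultures as your baseline, leaving about 22 points to rescue rather than 37. If they're present, genotype the original cells and request a plate audit to distinguish a handling error from outgrowth of undeleted cells, if the knockout is conditional. Exon reads without introns would suggest Dnmt3b vector carryover.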